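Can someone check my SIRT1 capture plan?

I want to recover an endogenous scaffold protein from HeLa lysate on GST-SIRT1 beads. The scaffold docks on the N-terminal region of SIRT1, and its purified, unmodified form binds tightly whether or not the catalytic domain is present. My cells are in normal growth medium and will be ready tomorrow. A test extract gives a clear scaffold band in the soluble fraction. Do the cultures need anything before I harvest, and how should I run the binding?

Best answer: Harvest them tomorrow as they are.

Cultures need advance treatment when a sirtuin bait recognizes its prey through an acyl group. Cellular enzymes can strip that group before harvest, so the prey looks abundant but binds poorly. In that situation you would start with 10 mM nicotinamide for 24 hours, alongside vehicle controls. Your scaffold, however, binds tightly when unmodified and does so outside the catalytic domain. There is no required acyl group for the cells to remove, so an ordinary pull-down is appropriate.

1. Rinse the dishes with cold PBS. Scrape the cells into 10 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate, 1 mM PMSF and protease inhibitors.
2. Leave the suspension on ice for 30 minutes, then spin it cold at 14,000 × g for 10 minutes. Your scaffold is soluble, so you can skip nuclear extraction.
3. Measure the protein concentration of the supernatant and set aside a known fraction as input.
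4. Combine about 500 µg of lysate with 30 µg of immobilized GST-SIRT1. Prepare a second tube with the same amount of lysate and GST-only resin. Rotate both overnight at 4°C, without adding NAD⁺.
5. Wash each resin five times in cold lysis buffer and elute in SDS sample buffer.
6. Blot the input and both eluates for the scaffold. Stain the membrane for total protein to confirm that GST-SIRT1 and GST were present and intact.

A scaffold band clearly stronger on GST-SIRT1 than on GST means that you have specific capture. If both lanes are strong, work on nonspecific sticking to the resin or tag. If both are blank, test the beads with your purified scaffold to see whether the bait is functional and whether the complex survives your washes.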